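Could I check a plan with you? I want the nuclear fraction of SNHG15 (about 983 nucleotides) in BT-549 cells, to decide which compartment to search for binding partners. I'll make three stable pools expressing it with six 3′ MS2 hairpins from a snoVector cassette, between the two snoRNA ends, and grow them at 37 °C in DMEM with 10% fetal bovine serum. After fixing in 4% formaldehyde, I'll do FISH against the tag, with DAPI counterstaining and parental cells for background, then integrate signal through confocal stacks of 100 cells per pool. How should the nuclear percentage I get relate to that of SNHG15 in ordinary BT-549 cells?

The imaging should give you a fair measure of where the tagged RNA is. Parental cells set the background, DAPI defines the nucleus, and integrating whole stacks avoids favouring one plane. What I need to think through is whether that RNA will travel the way SNHG15 does.

Ordinary SNHG15 is a capped, spliced, polyadenylated transcript, so it can engage the usual export machinery, and its distribution reflects the balance of export, retention and decay. In a snoVector, the insert sits within an intron between two snoRNAs. After splicing and trimming, you get an RNA with a snoRNP at each end, in place of a cap and poly(A) tail. Those ends stabilise it and keep it in the nucleus, which is what the vector was designed to do.

Could SNHG15's own sequence override that? I wouldn't expect it to, and you couldn't tell from this experiment, because a strongly nuclear signal is what you'd get with almost any insert. All three pools share the cassette, so they could agree closely and still mislead you. Probing the MS2 tag also leaves the endogenous transcript invisible. If native SNHG15 is substantially cytoplasmic, you could end up searching for partners in the wrong compartment.

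I'd do single-molecule FISH in parental BT-549 cells, with probes tiled across the SNHG15 exons and a knockdown to confirm specificity. Alternatively, fractionate the cells and run RT-qPCR across an exon junction, comparing equal cell equivalents, with NEAT1 and GAPDH mRNA as markers. If you need the tag for pulldowns later, use a conventional polyadenylated construct at modest expression and check that its distribution matches.

So expect a high nuclear percentage that probably overestimates the native one, and comes close only if SNHG15 happens to be strongly nuclear already. Choose your compartment from the endogenous RNA.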